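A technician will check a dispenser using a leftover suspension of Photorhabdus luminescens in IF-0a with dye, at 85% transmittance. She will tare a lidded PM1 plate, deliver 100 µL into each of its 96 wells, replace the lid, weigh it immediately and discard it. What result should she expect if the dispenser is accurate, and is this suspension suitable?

Evaporation is negligible because the plate is covered and weighed at once.

A general-purpose fluid can depress an organism's activity throughout a plate, and this pairing is a reported example. IF-0a inhibits Photorhabdus growth and respiration by an unknown mechanism, and tested strains couldn't use inorganic nitrogen. Substrate profiling would therefore risk false negatives, and should use ammonium-free M9, with a little Casamino Acids for carbon plates or mannose for nitrogen plates.

These cells may well be inhibited, but that can spoil only a measurement that depends on their activity. She is measuring mass, which is the same whether they respire briskly or not at all. The wells should receive 9.6 mL of liquid with a density close to that of water. She should use the suspension as it is, and expect a gain of about 9.6 g.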